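A pain researcher would naturally assume that pooling male and female mice sharpens a drug estimate. Yet in one test, where mice can leave a chamber in which a sore paw is prodded, control males may learn avoidance while females don't. Nobody knows why, but including both dilutes any drug effect.

I've also been reading about sequence learning. People respond more slowly when a familiar order of targets changes, then adjust within a few repeats. A score for the entire block probably makes the initial stumble look mild. These cases share only arithmetic: unaffected observations water down affected ones.

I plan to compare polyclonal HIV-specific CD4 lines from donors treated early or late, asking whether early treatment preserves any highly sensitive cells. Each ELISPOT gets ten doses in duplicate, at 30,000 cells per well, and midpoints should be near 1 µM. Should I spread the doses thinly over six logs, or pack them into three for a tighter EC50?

My spot counts pool clones. A preserved handful would be my males, or my first few repeats, and all the ordinary clones would water them down. Packed doses could give me two precise, nearly equal EC50s, and I would wrongly decide that timing made no difference. I can't split my data by clone as I could by sex or trial, so I need doses at which the majority is silent.

I'll take the wide series, from 10 µM to 10 pM, since a high-avidity minority adds a low-dose tail while hardly moving EC50. My primary readout, fixed beforehand, will be the lowest dose with twice the no-peptide count and about five excess spots, with the preceding doses positive too. I'll compare groups by Mann–Whitney test. Doubling a response can by itself halve that endpoint, so I'll also check that the tails persist in curves normalised to their maxima.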